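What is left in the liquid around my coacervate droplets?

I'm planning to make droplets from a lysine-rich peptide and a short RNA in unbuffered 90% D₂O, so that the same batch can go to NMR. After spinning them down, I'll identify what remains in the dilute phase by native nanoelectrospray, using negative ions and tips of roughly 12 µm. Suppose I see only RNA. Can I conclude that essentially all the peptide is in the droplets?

No, because you could get that spectrum with plenty of peptide in the supernatant. Under your spray conditions, 90% D₂O can wipe out peptide peaks that would be strong from H₂O, while the RNA still comes through. The peptide's positive charge isn't the whole explanation, since basic peptides give clear negative ions from ordinary water.

The most useful change is to spray the supernatant in positive mode and search for the peptide there.

To learn what the negative spectrum is hiding, split some supernatant, dry both halves, and redissolve them to equal volumes, one in H₂O and one in 90% D₂O. Run them with identical tips and settings. Deuteration lowers peaks somewhat by widening their isotope envelopes, but a clear peptide signal that disappears altogether shows solvent bias.

You can also try 1 µm tips. They restore resolved peaks for an isolated protein, but that benefit isn't established for peptide/RNA mixtures, so check against the H₂O half.

Base your statement about dilute-phase peptide on the positive-mode or H₂O spectrum.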